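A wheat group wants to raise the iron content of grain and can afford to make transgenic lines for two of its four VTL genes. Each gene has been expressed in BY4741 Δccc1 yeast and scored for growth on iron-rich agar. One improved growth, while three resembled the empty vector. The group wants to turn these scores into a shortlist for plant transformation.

Growth on high iron reflects both the introduced protein and its yeast host. A VTL can rescue Δccc1 in DY150, of W303 descent, without rescuing in BY4741. It follows that the three negatives may include working transporters, and any shortlist would inherit that error. Replication in BY4741 cannot remove it. Therefore, express all four genes in DY150 Δccc1, with matched wild-type and VIT1 controls, and compare each with the empty-vector mutant on high iron before choosing. Evidence for the host effect is narrow, and this repeat checks it for these genes.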